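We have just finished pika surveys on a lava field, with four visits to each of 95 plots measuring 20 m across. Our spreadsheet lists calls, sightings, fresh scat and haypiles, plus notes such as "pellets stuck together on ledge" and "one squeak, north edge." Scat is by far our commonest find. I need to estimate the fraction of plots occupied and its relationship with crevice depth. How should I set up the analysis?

Start with those notes. Fresh pellets stuck together by mucus confirm current occupancy, but the squeak could have come from outside. Collapsing both into "pika detected" tends to raise your estimate and can dilute the crevice effect.

Label confident sightings and mucus-bound fresh scat unambiguous. Label other fresh scat, haypiles alone and calls judged inside ambiguous. Give old sign and doubtfully located calls a zero. Your scat column will thus contain both grades, and it is too informative to discard.

Let z ~ Bernoulli(ψ) describe each plot, with logit(ψ) linear in crevice depth. For each visit and sign, use y_s ~ Bernoulli(z·p_s + (1−z)·f_s), estimating a separate true rate p and false rate f for each sign. Unambiguous entries have f fixed at zero. The plots they confirm are what allow the two rates to be disentangled.

Run MCMC, check predictions sign by sign, and compare with a fit allowing no false detections. With 95 plots, f may be weakly determined, so keep covariates few and see whether different priors alter the answer.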